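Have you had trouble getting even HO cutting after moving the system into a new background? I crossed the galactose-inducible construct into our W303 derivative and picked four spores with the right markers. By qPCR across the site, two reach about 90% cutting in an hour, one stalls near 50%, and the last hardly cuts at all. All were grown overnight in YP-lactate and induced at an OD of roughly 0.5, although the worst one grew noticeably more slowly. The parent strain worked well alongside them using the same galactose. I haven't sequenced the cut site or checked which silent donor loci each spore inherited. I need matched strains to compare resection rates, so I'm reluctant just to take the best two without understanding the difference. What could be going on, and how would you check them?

Uneven cutting after a cross is common, and my first suspect is galactose induction, especially in the slow grower.

- Poor respiration or a segregating GAL defect, such as gal2 from an S288C-derived parent, would weaken induction. Streak on YP-glycerol and YP-galactose, and try pregrowth in 2% raffinose. Backcross if the defect persists.
- Inherited donors can restore the site, making cutting look incomplete, although mostly after the first hour. PCR for HML and HMR regardless, because your resection strains should lack both. Check mating type too, since your primers may be allele-specific.
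- Leaky HO can select for uncuttable sites or an inactive construct, and a mixed culture could plateau at 50%. Sequence the site, retest three single colonies, and keep stocks on glucose.

The quickest discriminator is one time course with all four and the parent, sampling at 0, 30, 60, 120 and 240 minutes after adding 2% galactose. Measure cutting throughout, plus HO and GAL1 RNA at 30 minutes. Low levels of both transcripts mean poor induction, low HO alone implicates the construct, and normal levels point to the site or repair.

If the good two match in mating type and lack donors, use both, and normalize resection to the fraction cut. Making your mutants by transforming one validated spore will give you the closest match.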